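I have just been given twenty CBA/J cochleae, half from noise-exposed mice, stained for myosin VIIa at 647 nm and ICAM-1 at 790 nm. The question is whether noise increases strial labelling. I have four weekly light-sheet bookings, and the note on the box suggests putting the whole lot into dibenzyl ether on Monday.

The dyes would probably last, but that doesn't tell me how long the tissue can wait. After a week or two in dibenzyl ether, the stria starts glowing by itself at 647 and especially 790 nm, potentially brighter than my ICAM-1. I could mistake storage for inflammation, and neither randomising nor subtracting nearby background would remove it. I'll clear five per booking, mixing groups, and image within seven days. If bookings look unreliable, I'll clear everything in ethyl cinnamate instead, after checking that residual pigment doesn't hide ICAM-1. Nothing gets rocked, since that can rupture the organ of Corti.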